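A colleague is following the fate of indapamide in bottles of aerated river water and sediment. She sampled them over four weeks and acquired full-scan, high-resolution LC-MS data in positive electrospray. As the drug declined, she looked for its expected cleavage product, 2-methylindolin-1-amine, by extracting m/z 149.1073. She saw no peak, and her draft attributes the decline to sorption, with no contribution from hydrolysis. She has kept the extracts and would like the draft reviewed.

The conclusion does not yet follow, chiefly because the search may have missed the amine's strongest ion. This N-aminoindoline is readily oxidised and can be recorded mostly as [M+H−2H]⁺. At environmental levels, its ordinary protonated ion could be buried in noise. I recommend the following revisions.

First, reopen the existing files with 147.0917 as the primary target. This is the protonated mass less 2.01565. Keep 149.1073 as a separate, corroborating chromatogram, and use ±0.003 Da for each unless the measured mass accuracy calls for another width.

Second, confirm the choice locally, since this behaviour has not been established across instruments. Run a newly prepared standard in full scan at low collision energy, spike it into control sediment extract, and adopt the ion that reproducibly stands furthest above the noise. A faint peak should not be rejected merely because the weaker ion is invisible.

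Third, assign any new peak by its retention time. Aerated bottles could contain real 2-methylindol-1-amine, whose protonated form is identical in formula to the 147.0917 ion. No mass analyser can resolve them, so inject standards of both if they can be obtained. Coincident peaks of the same shape at the two masses suggest that the aminoindoline oxidised after leaving the column. A separately eluting peak suggests another compound already in the extract.

Fourth, verify that the response and the ratio of the ions hold steady across spike levels, between water and sediment extracts, and through the run. Variable oxidation could otherwise masquerade as a time trend.

Fifth, if the amine is still missing, look for more oxidised products, including [M+H−4H]⁺ at 145.0760. Reinject in negative mode for the other half of the drug, 4-chloro-3-sulfamoylbenzoic acid, at 233.9633. Compare the products with the amount of indapamide lost. The amine may have formed and then decayed, so even a properly established absence would not exclude hydrolysis.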